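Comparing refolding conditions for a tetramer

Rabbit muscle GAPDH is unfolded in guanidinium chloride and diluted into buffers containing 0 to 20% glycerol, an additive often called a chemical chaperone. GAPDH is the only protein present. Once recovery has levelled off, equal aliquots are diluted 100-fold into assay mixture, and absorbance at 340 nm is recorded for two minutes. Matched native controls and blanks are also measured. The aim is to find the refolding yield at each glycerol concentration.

Initial rates are appropriate here. They undercount refolding when a protein chaperone binds nearly folded subunits and continues to recapture them in the assay, delaying assembly. Such samples require long recordings and a fit to the steepest linear segment. Glycerol acts through the solvent and does not hold subunits in a complex, so that source of delay is absent. Fit the early linear portion of each trace and calculate yield (%) = 100 × (sample slope − blank slope)/(native slope − blank slope), comparing equal amounts of enzyme.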